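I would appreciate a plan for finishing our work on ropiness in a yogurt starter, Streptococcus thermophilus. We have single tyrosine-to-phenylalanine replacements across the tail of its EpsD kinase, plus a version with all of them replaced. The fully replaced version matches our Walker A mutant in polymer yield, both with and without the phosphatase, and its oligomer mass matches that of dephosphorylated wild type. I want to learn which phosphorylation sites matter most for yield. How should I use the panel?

Compare each single replacement directly with the parent, treating phenylalanine as a site that cannot be phosphorylated.

That interpretation becomes unsafe when a tail hydroxyl helps bind the adjacent subunit. In such proteins, phenylalanine can loosen the assembly as phosphorylation would, and the tail mutant disagrees with the catalytically inactive kinase. Your fully replaced version agrees with the inactive kinase and assembles like dephosphorylated wild type. You can therefore use the panel you have without building more strains.

Grow independent cultures of the parent, each single mutant and the fully replaced mutant in the same medium, and harvest at the same growth stage. Isolate the polymer, dialyze away free sugars, and measure carbohydrate per unit biomass against a medium blank. Judging ropiness by eye could miss real differences. Run an EpsD blot so that a poorly expressed variant is not mistaken for an important site.

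Report each yield relative to the parent, with a confidence interval. Replacements that move yield furthest toward the fully replaced strain identify your strongest candidates. Small individual effects may mean that the sites share the job.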